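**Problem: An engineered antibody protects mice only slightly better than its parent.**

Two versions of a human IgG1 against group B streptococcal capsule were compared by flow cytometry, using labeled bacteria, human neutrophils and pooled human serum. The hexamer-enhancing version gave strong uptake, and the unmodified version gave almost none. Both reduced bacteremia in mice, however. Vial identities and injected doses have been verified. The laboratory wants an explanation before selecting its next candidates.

Phagocytosis curves describe an antibody working with a particular source of complement. An unmodified human IgG1 that seems inert in human serum can be active in mouse serum and protect animals.

**Likely cause:** Selection with human complement alone overstated the mutant's lead in mice.

**Remedy:**

1. Add 2.5% serum from the recipient strain to the routine screen, keeping the human neutrophils. Increase it only if a positive control barely clears background.
2. Run 2.5% IgG/IgM-depleted human serum beside it.
3. Dilute both antibodies twofold from 8 µg/mL.
4. For each serum, include no antibody, irrelevant IgG1, and both candidates in serum heated at 56°C for 30 minutes. Heating should remove complement-dependent uptake.
5. Within each serum, divide the parent concentration by the mutant concentration giving equal uptake. Retain raw fluorescence, since normalizing to the parent conceals its improvement.

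A lower ratio in mouse serum supports this explanation, although the mutant may remain better. Choose future animal candidates from those curves. The supporting evidence covers just one pneumococcal antibody and its variants, so treat the cause as unconfirmed until you have checked.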